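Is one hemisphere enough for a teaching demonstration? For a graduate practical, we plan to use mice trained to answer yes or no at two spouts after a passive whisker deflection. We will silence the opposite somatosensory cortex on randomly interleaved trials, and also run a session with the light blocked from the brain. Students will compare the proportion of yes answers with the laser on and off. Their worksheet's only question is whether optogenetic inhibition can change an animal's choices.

A yes rate reflects both what a mouse senses and how readily it says yes. That becomes a problem when someone reads a drop as lost sensation, especially against an ipsilateral control. In this task, contralateral silencing biases answers toward no, ipsilateral silencing biases them toward yes, and silencing both largely removes the bias. Labs have had differing results, so a person making a sensory claim should check both sides against laser-off trials in their own animals.

Your worksheet asks only whether choices change. A shift in bias, a loss of sensitivity or any mixture of the two answers that question equally well. Your baseline is also laser-off, so you assume nothing about the other hemisphere.

Have the students calculate P(yes | on) − P(yes | off) for each mouse at matched amplitudes, with a confidence interval. They should repeat the calculation for the blocked-light session to see whether the visible flash accounts for any difference, and word their conclusion in terms of choices. One hemisphere is enough, so run the practical as planned.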